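Disabling something often only turns it down, and a sensitive readout can make the remainder look like the whole.

Fly anatomists use the repressor GAL80 to extinguish labelling in unwanted neurons. Entire groups can stay visible, probably because the balance of repressor and activator varies among cells, and their branches are then attributed to the wrong neurons.

Immunologists alter one residue of HLA-A2, which displays peptides to T cells, to make an unrecognisable control. Some T cells fire anyway, probably because their receptors rely on other contacts and need only a weak signal.

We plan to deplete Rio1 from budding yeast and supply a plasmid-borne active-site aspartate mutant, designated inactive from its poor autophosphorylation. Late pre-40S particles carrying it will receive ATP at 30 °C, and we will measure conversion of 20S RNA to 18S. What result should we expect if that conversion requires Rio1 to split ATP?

Like the repressed neurons and the altered ligand, this mutant is presumed silent without proof at the sensitivity that matters. The responsive detector here is the particle, which may need just one catalytic event. Conversion could therefore look normal even if splitting ATP is essential, and we would discard a correct hypothesis.

The analogies cannot tell us which activity survives. That clue comes from human RIOK1 D324A, whose structure on matured 40S subunits suggests trapped ADP and a phospho-aspartate. It seems to perform the chemistry once and then jam. Until the yeast mutant is tested, neither its rescue nor an absence of free phosphate shows that catalysis is unnecessary.

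1. Use uncleaved particles, since those purified through the mutant may already be mature.
2. Compare wild type and mutant after an hour in buffer, ATP or non-hydrolysable AMP-PNP, starting at 1 mM. Analogue-driven conversion favours binding alone, while no conversion settles nothing.
3. Try a single-turnover assay with alpha-labelled ATP, denaturing before measuring ADP.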